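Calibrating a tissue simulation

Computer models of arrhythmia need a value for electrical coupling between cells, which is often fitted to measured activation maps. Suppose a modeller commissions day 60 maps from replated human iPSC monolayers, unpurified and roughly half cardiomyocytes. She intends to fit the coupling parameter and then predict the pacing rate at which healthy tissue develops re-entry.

Her prediction depends on when the cells were dissociated, so specifying only their recording age is insufficient. Mixed cultures replated after roughly day 20 may reconnect patchily. The fit would absorb this as weak coupling and could make healthy tissue appear prone to re-entry. She should request replating on days 12-18, followed by ageing on the mapping surface for at least 10 days. Here, transfer on day 15 leaves 45 days. Since evidence for the boundary is limited, an unfamiliar line warrants transfers on days 14, 18 and 24, mapped at one age.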